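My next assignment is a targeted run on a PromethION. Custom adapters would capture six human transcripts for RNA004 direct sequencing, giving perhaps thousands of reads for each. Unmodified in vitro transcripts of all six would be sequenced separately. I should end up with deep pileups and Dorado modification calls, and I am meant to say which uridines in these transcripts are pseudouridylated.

The detail that matters is the RNA004 chemistry, which targeted capture leaves unchanged. With it, some fully modified synthetic sites barely produce U-to-C errors, although Dorado recognises them. Extra depth would only measure a small mismatch fraction more precisely, and a real site would still fail a 10% cutoff.

I will therefore mask variants and take the modified fraction among reference-matching reads, requiring at least 20. From that I will subtract the false-positive rate for the same centred 9-mer in the unmodified transcripts, using identical Dorado settings. Anything still at 20% or more is a call, whatever its C count.

Because findings vary from lab to lab, I will add adapters for several sites already known to be heavily modified in these cells and compare both signals with unmodified copies. Weak results on both would send me to a synthetic standard before I declared anything negative. Clear excess mismatch would earn a column as corroboration. Strong Dorado calls with few Cs would mean leaving mismatch out of the selection entirely.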